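A plant biologist naturally assumes that a PCR product of the spliced length came from spliced RNA. For the bZIP60 message, a small amount arises from unspliced template during amplification, probably because a double hairpin misleads the copying enzyme. The peak is reproducible even where there is no splicing.

An analyst similarly assumes that phenylalanine in an extract came from the leaf. Without buffer, though, about half of its precursor arogenate can become phenylalanine during handling. In each case the workflow changes one form into another, and the sample gets the credit.

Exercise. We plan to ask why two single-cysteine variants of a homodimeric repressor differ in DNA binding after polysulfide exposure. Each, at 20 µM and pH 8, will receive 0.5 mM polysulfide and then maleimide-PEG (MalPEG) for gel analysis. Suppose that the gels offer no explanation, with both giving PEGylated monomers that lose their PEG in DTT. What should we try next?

Solution. The proteins are being compared after a further reaction, which can erase a difference by converting one form into its relative. Labeling occupies the position of amplification or extraction, and PEGylated monomer that of the inflated signal. The analogies cannot name the source, but for this repressor a candidate is known: polysulfide-linked dimer, which can come apart during labeling, probably at a sulfur bridge. One variant might be wholly dimeric and the other largely monomeric, yet we would call them chemically identical.

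There is no small, steady background to subtract here, and no proven way to prevent conversion. Instead, repeat the treatment and reserve an unlabeled aliquot of each variant. Run it beside aliquots given 1–5 mM MalPEG, with and without excess DTT afterward, on non-reducing SDS-PAGE without boiling. The matching shifts support sulfur incorporation in both. To learn whether their prior forms differ, compare dimer divided by dimer plus monomer in the unlabeled lanes.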